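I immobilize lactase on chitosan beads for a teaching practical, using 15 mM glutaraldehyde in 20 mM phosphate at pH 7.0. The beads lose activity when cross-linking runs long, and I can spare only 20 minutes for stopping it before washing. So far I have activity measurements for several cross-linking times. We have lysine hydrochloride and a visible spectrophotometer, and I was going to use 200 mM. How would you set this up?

Assuming that 200 mM stops everything fastest could leave your lactase cross-linking longer than necessary. Every mole of the reagent carries a mole of chloride, and salt appears to slow the reaction. Color can develop more slowly at 200 mM than at 20 mM.

1. Prepare bead-free mixtures with your glutaraldehyde, buffer and temperature, since beads scatter light. Use replicates at 20, 50, 100, 150 and 200 mM lysine hydrochloride, and check that the pH stays at 7.0.
2. Add a control containing 50 mM plus 150 mM NaCl. If it lags toward the 200 mM curve, salt contributes.
3. Record baseline-corrected absorbance at 437 nm at five-minute intervals for half an hour, then at one and 24 hours.
4. Call the late value shared by the high doses A∞, and select the dose with the largest A(20 min)/A∞.

Around 50 mM is a reasonable first guess, but support for it is thin, and diffusion into beads may change the answer. Expect leftover aldehyde and wash thoroughly. Because color misses colorless adducts, confirm your choice on real beads with a direct aldehyde assay.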